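A gene with many jobs tends to have many interaction partners. Because disease genes are concentrated in certain jobs, their network positions can look remarkable beside randomly picked genes. Much of that distinction can fade beside non-disease genes that do similar work.

Crop scientists meet something similar when estimating leaf water from reflected infrared light. The lower face of a wheat leaf can read wetter than the upper, probably owing to its structure or composition. Each comparison risks attributing to one property what another has contributed.

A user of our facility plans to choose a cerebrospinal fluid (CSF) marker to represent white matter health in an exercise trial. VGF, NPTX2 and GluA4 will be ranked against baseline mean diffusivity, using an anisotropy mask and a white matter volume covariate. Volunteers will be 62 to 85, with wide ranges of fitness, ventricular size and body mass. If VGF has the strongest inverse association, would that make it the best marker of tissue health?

The ranking compares people who differ anatomically, and anatomy can contribute to a reading just as a gene's job or a leaf's surface can. Here, larger ventricles may lower protein concentrations by dilution and raise diffusivity by adding CSF to voxels. The winner might simply follow ventricular size most closely, and the trial would monitor the wrong thing. You can scan one fixed face of every leaf, but your volunteers bring their own ventricles, so the check must be statistical.

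The mask and the white matter covariate can leave this association intact. Ask us for ventricular and intracranial volumes, regress the first on the second, and add the standardized residual to your models. Refit every protein separately, in the same volunteers, without assuming that any is immune. Report both slopes with confidence intervals. Shrinkage would not prove artifact, because ventricles also enlarge with real degeneration, but call VGF's association independent of ventricular size only if its slope holds.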